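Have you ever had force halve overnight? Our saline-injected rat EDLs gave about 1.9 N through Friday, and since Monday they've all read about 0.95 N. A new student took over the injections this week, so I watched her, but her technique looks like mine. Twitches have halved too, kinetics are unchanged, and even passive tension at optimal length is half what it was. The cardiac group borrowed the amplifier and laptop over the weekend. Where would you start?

Start with the force calibration, because a gain or scale factor almost certainly changed over the weekend. Injection damage would not halve passive, twitch and tetanic force equally while sparing kinetics.

Hang a 100 g weight from the transducer along its working axis. It should read 0.98 N. If you get about 0.49 N, compare the amplifier gain and the software's calibration, input range and transducer profile with Friday's, and ask the cardiac group what they changed. Restore the settings and recalibrate with several weights. If it reads correctly, check your analysis scaling by reprocessing Friday's raw file.

Record the weight before touching any settings, so you can rescale this week's data. Flag any muscles whose length was set to a target passive tension, as they will have been overstretched.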